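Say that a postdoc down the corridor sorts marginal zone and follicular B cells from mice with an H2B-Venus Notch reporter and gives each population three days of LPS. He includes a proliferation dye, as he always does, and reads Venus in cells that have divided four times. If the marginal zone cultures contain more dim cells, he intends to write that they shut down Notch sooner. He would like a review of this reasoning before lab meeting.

Equally divided mouse B cells in LPS culture are more often H2B-Venus-low the further they have gone toward becoming plasma cells. Marginal zone cells differentiate more readily in LPS than follicular cells do, so his fourth-division gate is likely to compare different stages. The inputs also differ, since about half of marginal zone cells are dim before culture despite high levels of the Notch target Hes1.

He should keep the dye and add CD138, B220 and viability stains. Within each dye peak, he should compare Venus-low percentages between cultures at the same CD138 level. For the starting marginal zone cells, he should record the dim percentage and bright-peak median separately.

He also needs Hes1 in dim and bright fractions. Cells are fixed in 2% paraformaldehyde for 10 minutes at room temperature, permeabilized in ice-cold 100% methanol for 10 minutes, and stained for 1 hour at room temperature. This detects target expression that Venus misses, although Hes1 has other regulators and does not prove continued signaling.

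He should present the result as reporter dimness, and claim earlier shutdown only if Venus and Hes1 both fall sooner in matched cells.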